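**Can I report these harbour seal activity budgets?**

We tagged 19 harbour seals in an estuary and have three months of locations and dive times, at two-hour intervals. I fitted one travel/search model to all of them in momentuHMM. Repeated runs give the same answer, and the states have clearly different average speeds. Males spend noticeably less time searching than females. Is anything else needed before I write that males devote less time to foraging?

**Accepted answer**

Yes, check whether your males simply search on a larger scale. Seals can work a patch tightly and also range loosely around it. Your model must divide that looser movement between its two states, so some becomes travel, however stable the fit. Depending on the seal, allowing for it may add almost no search or several tens of percent. That can produce an apparent sex difference, and a flat adjustment cannot repair it.

Compare your hidden Markov model with one that has two search states:

1. Give non-diving intervals their own known state. A workable cutoff is diving for under half the maximum possible time, which means under about 44% of the interval. Assign location gaps longer than six hours to another known state.
2. Keeping all seals pooled, fit two and then three movement states. Use gamma step lengths and wrapped Cauchy angles with mean zero, and take the best of about 25 plausible random starts.
3. Order the three by step length and persistence. Focused search has short steps in any direction, broad search is intermediate, and transit is long and straight.
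4. Plot the distributions and map both decodings side by side. Spend most of your effort here, since BIC tends to reward extra states. Heavily overlapping step distributions and meanders labelled travel suggest two are too few. Accept three if transit is now restricted to quick, directed runs, and retain two if the addition makes no sense on the tracks.
5. Read the transition matrix. If search is nested, seals will reach and leave focused search by way of broad search, and rarely jump there from transit.
6. Tabulate each seal's focused, broad and total search, then repeat the comparison between sexes.

If the gap closes, the sexes may differ mainly in search scale. If it persists, your claim is stronger. Either way, write "putative foraging" unless you have video or accelerometer evidence, because slow travel and resting near haulouts can both resemble search.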